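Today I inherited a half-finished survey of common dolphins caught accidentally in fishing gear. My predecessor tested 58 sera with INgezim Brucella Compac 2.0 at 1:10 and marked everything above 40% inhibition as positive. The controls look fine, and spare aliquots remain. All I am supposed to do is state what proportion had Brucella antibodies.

I should not count those marks yet. Good kit controls say nothing about background blocking by dolphin serum, and at 1:10 several percent of unexposed animals can cross the line.

I will rerun the aliquots at 1:20, putting 5 µL into 95 µL diluent and still reading at 40%. Going to 1:40 could sacrifice genuine positives. The evidence for 1:20 is thin, so I will also titrate brucellosis-free and culture-confirmed dolphin sera in twofold steps from 1:5 to 1:40, checking that it clears the former and retains the latter.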